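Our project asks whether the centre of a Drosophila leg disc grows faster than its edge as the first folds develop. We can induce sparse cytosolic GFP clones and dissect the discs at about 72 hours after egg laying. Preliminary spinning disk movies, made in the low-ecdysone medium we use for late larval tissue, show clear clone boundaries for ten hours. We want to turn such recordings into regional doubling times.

Every growth rate measured in an explant belongs to the tissue and its medium together. The procedure follows from that.

Start with what dissection removes. Larvae secrete deaminases that destroy extracellular adenosine, an inhibitor of fly cell proliferation. In a simple model, adenosine appears at rate p and is cleared at rate kA, so its concentration A approaches p/k. Reducing clearance lets it rise. A young disc could thus slow down without visible damage, inflating your doubling times. Adding adenosine deaminase (ADA) raises k, which is why it deserves a trial before extra hormones.

To make the medium, buffer 47 ml of Grace's with 5 mM Bis-Tris, bring it to pH 6.6–6.7, and filter it. Mix in 2.5 ml of fetal bovine serum and 0.5 ml of 100× penicillin-streptomycin. On the day, add 20-hydroxyecdysone to 20 nM and 41.5 µl of freshly diluted 10 µg/ml ADA, giving 8.3 ng/ml. Note the enzyme's specific activity. Skip methoprene, which reportedly gives young wing discs no benefit.

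Folding changes projected area, so the measurement must be volume. Induce clones 12 hours before dissection, and mount discs beneath a porous polycarbonate membrane on roughly 50 µm spacers. Collect stacks at 1 µm spacing every ten minutes, for up to 12 hours at 22 °C. Segment the clones and average three consecutive frames for each hourly value.

Exponential growth gives V₂ = V₁exp(gΔt), so g = ln(V₂/V₁)/Δt and the doubling time is ln(2)/g. Inspect g hourly, since a single mean conceals stalling.

Finally, test the premise. The evidence is qualitative and concerns wing discs, so neither benefit nor dose is established here for legs. Culture siblings with ADA or vehicle from dissection, score late growth and mitoses, and keep unimaged controls for phototoxicity. Retain ADA if it extends growth, titrating as needed. If stalling persists, examine oxygen, compression and insulin signalling.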